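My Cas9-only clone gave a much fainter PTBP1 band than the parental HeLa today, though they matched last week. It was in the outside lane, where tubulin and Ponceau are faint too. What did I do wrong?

Probably nothing beyond underloading or poor transfer in that lane. Faint tubulin and Ponceau mean less total protein reached the membrane, so there is no reason to suspect the clone.

1. Uneven transfer is likeliest if Ponceau fades towards the edge or looks patchy. Centre the gel, roll out bubbles and replace flattened sponges.

2. Underloading or a leaking well is likelier if the lane is uniformly faint. Mix and spin the sample, rinse the well and load slowly.

Rerun 15 to 20 µg of both lysates in adjacent central lanes, with sample buffer in the outer wells, and check Ponceau before blocking. If the clone's whole lane is still faint, repeat the protein assay or make fresh lysate.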